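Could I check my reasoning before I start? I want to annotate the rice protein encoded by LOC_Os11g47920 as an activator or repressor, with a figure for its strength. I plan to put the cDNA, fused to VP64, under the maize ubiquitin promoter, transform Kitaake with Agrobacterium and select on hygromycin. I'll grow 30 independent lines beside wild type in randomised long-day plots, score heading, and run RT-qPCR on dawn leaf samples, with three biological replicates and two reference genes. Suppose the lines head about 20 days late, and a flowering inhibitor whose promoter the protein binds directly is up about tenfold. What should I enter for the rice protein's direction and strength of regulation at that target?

Let's follow the signal from the construct to the tenfold figure. We start with a cDNA under a strong, constitutive promoter, so the protein's natural dose, timing and tissue distribution are left behind immediately. We then translate it with VP64 attached, which is four copies of a potent viral activation domain. The rice portion chooses where the fusion goes, but VP64 can recruit the transcription machinery once it arrives.

Now we put that fusion on the inhibitor's promoter. If the native protein is an activator, we expect the transcript to rise. If it binds without doing much, we also expect a rise. If it is a repressor, VP64 can override it, and the abundant fusion can displace the endogenous protein, so we may well get a rise again. Could the added domain be too weak to matter? That is a poor bet, since VP64 is used precisely because it can drive increases of this size on its own.

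From there we go to RNA, cDNA and a ratio against wild type. Those steps can measure the increase accurately, but none separates the rice protein's contribution from VP64's. All 30 lines share that ambiguity. The 20-day delay fits with having more inhibitor, so it is a downstream consequence and gives us no independent evidence of native direction.

We should therefore enter both direction and strength as undetermined, and record separately that the overexpressed VP64 fusion raises this bound target about tenfold and delays heading about 20 days. To get the annotation, we should make knockouts and overexpress the protein without VP64, then measure the target across the day. A fall in the knockout and a rise on overexpression would indicate activation, and the reverse would indicate repression. The knockout fold change is our best figure for native strength under these conditions, although redundant paralogues could shrink it.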